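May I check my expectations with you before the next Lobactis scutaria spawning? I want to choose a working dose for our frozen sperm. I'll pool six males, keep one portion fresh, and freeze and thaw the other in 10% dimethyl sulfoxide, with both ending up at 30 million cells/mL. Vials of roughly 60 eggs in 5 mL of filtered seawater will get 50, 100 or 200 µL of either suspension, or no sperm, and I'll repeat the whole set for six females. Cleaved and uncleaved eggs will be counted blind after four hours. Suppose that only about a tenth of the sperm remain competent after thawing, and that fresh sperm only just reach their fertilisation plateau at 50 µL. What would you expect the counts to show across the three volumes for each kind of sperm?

Fertilisation rises with the concentration of competent sperm, then levels off as fertilisable eggs run out. Your three volumes give roughly 0.3, 0.6 and 1.2 million cells per mL. With a tenth still competent, the thawed doses are equivalent to 5, 10 and 20 µL of fresh suspension, all short of the 50 µL needed.

Could the dimethyl sulfoxide cancel the benefit of adding more? It ends up at about 0.1, 0.2 and 0.4%, which should be too dilute to affect fertilisation or cleavage appreciably.

So I'd expect fresh sperm to give high, nearly equal counts at all three volumes, and thawed sperm to climb with dose while staying below them. As a rough guide, a random-encounter model with 50 µL of fresh sperm giving 95% of the maximum puts the thawed doses at 25, 45 and 70% of that maximum. Females will vary, and no-sperm vials should show little or no cleavage. Your best tested dose should be 200 µL, while matching fresh sperm would take about 500 µL's worth of cells.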